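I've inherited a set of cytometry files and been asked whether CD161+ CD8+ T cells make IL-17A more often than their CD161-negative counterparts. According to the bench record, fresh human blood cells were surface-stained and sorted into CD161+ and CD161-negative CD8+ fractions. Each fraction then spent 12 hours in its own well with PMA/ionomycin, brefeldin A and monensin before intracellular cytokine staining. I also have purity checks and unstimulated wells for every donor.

Data like these come from two separate measurements: the sorter assigns each cell its CD161 status, and the analyzer later records its cytokines. I need to know what state the cells were in when that status was assigned.

If CD161 had been read after PMA/ionomycin, I would distrust a surface stain. The protein appears to be internalized during strong activation, so positive cells end up in the negative gate. That would call for staining with DX12 after permeabilization, alongside the cytokine antibodies. Here, though, the sort came first and used resting cells. Whatever happened to the receptor overnight, a cell in the CD161+ well still belongs to that fraction.

So I'll do the ordinary analysis. I'll review sort purity, gate live single CD8+ T cells, and use the unstimulated wells to place the IL-17A gate. For each well, I'll divide IL-17A+ cells by all gated cells, then compare the two fractions within each donor. The well labels supply the CD161 identity, and nothing needs restaining.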